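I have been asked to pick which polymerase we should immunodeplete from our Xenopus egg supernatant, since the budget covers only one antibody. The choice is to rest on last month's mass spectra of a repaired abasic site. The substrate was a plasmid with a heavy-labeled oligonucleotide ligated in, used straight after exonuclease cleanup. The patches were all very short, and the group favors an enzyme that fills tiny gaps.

Before choosing, I need to know whether those short patches reflect the substrate. Freshly ligated plasmid is relaxed, which in egg extract can conceal nearly all synthesis past two nucleotides. On supercoiled DNA, most patches may be longer, pointing to other candidates. I'll incubate one aliquot with gyrase and ATP (37°C, about three hours) and another without enzyme, purify both, verify supercoiling on a chloroquine gel, and measure repair in parallel. Support for this effect is narrow, so our own comparison will decide it. The antibody order can wait until then.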